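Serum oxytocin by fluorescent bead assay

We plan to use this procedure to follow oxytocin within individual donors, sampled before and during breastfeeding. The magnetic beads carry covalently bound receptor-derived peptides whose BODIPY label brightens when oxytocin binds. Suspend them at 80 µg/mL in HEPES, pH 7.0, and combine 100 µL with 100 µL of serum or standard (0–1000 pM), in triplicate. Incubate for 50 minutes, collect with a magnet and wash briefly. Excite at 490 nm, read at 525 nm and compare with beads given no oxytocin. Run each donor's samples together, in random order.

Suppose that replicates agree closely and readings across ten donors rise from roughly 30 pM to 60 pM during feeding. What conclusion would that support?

Oxytocin released into blood must first survive clotting, storage and incubation. Peptidases can remove some, particularly soon after delivery while placental oxytocinase persists. To create a doubling, however, recovery would have to differ twofold between one donor's paired samples. With matched handling, similar fractions should be lost from both.

At the beads, some oxytocin may remain associated with serum proteins, and some captured hormone may leave in the wash. Wash losses also affect the standards, while serum effects could bias the absolute concentration. Proportional losses would nevertheless preserve the rise.

Finally, serum components could brighten the dye or block its binding sites. Washing removes most soluble background, and bulk protein and salts change little during a feed. A false rise would require an interferent that increases with suckling by the equivalent of 30 pM oxytocin. Vasopressin is the closest structural candidate, but it normally circulates at a few pM and does not surge with feeding.

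The result would therefore support a rise in circulating oxytocin during breastfeeding, consistent with the milk-ejection reflex. The measured change is about twofold, although a constant background would make that an underestimate. The absolute values remain assay estimates until spike recovery and dilution in serum confirm them.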